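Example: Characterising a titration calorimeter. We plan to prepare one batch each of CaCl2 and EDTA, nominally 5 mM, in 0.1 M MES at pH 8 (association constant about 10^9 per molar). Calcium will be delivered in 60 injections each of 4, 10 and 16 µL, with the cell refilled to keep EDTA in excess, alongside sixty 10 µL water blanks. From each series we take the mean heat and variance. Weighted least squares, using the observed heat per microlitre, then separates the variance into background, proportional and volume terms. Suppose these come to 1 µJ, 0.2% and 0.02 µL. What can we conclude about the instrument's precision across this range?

My first thought is whether inaccurate concentrations could masquerade as instrument error. With one batch of each solution, though, a 2% calcium error shifts every reaction heat by the same 2% and adds no scatter. Using the observed heat per microlitre absorbs that shift. The EDTA concentration hardly matters while it remains in excess, since binding is essentially complete.

Next I wonder whether the three terms can be separated. At one titrant concentration, a fixed volume error gives a constant heat variance, just as background noise does. The water blanks resolve this because they measure background with almost no reaction heat. Growth in variance with injection size then gives the proportional term, and the remaining constant gives the volume term.

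I also notice that pH 8 is well above the pKa of MES, about 6.1. However, chelation releases protons, and nearly 100 mM of basic MES is available to accept a few millimolar. The pH will fall several tenths, but binding stays tight and proton release changes little. I would roughly expect a drift of a percent or less over a fill. That could contribute to the proportional term, but it would appear as a smooth, removable trend against injection number.

Taking a rough heat of 100 µJ per microlitre, I get 400, 1,000 and 1,600 µJ per injection. Background contributes 1 µJ, delivery 2 µJ, and proportional error 0.8, 2 and 3.2 µJ. In quadrature, these give about 2.4, 3.0 and 3.9 µJ.

I would conclude that the instrument repeats single injections to roughly 0.6% at 4 µL, 0.3% at 10 µL and 0.25% at 16 µL. Delivery error dominates small injections, proportional error takes over above 10 µL, and background is minor. These figures describe precision under the tested conditions, while absolute accuracy needs a separate calibration.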